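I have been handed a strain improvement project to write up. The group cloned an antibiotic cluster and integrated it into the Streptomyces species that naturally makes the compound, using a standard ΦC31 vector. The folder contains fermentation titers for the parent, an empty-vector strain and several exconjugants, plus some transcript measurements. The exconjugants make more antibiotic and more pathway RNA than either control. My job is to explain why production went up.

I am tempted to write that gene dosage was limiting. But the second copy also has a new address, probably in the chromosome core, while the original may lie in an arm. Would one copy at that address do just as well? It can, though it can also give merely parental output. Nothing in this folder tells me which, because the empty vector tests only the backbone and the disrupted site.

Above all, then, I need a strain whose sole cluster is the integrated one.

First I will delete the native cluster and make sure production ceases. The deletion should cover everything on the construct if possible, or I will end up with duplicated regulators or resistance genes in my supposed single-copy strain.

Next I will put the construct into both the deletion strain and the parent. I must find out where the cloned DNA came from. Unless it was this parent, I will sequence it to exclude differences.

Because ΦC31 vectors can enter secondary sites, I will establish copy number and location with pulsed-field gels, Southern blots and junction sequences. Then I will ferment several independent clones of each type with the parent and empty-vector control, comparing distributions without picking winners.

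I will label the titers E for empty vector, R for the relocated copy and D for two copies. The total gain is (R − E) + (D − R), meaning relocation plus the effect of also having the native copy. If R stays at E while D rises, I can argue for dosage. If R reaches D, relocation is enough, though both might be hitting a precursor ceiling. Anything between suggests a share for each.

I will also track biosynthetic, regulatory and resistance transcripts through the run, but extra RNA is expected either way.

I should not assume location wins. The evidence in native producers is slim and other labs' outcomes vary, so this background needs its own check. For now I can write that integration of the cluster raised titer beyond the vector control, through copy number, new context or both.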